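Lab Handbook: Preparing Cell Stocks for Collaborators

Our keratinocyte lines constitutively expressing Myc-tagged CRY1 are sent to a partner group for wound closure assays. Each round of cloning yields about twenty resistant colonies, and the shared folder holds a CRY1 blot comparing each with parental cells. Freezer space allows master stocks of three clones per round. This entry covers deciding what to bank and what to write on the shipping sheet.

1. Keep every clone showing full-length tagged protein, however faint. CRY1 suppresses its own gene and its stabilizing PER partners, so working clones may contain less total CRY1 than parental cells.
2. Measure DBP mRNA in all of them, because even a preliminary abundance cutoff could remove good lines.
3. Bank three with reproducible repression beyond control variation. Do not require low protein either, since evidence for that decrease is limited.
4. Write "increased CRY1 activity" on the sheet, so recipients do not mistake a pale blot for failure.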